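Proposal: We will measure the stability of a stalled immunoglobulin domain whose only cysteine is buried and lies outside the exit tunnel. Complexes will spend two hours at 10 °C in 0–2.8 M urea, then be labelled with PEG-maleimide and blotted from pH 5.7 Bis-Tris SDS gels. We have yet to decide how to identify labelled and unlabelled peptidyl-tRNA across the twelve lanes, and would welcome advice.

Review: Most readers will ask whether the ribosomes survive, but your series stays below the roughly 3 M at which dissociation becomes a concern.

I am more interested in the fact that bands must be identified across samples with different histories. Position identifies a molecule only if its earlier handling leaves its mobility alone, and even denaturing electrophoresis doesn't guarantee that. Here the handling is the urea incubation. If you took the urea-free lane as your guide, you could dismiss genuine unlabelled material as a fragment because it lay too low, and so overestimate unfolding in those lanes.

On these gels, peptidyl-tRNA can migrate faster after exposure to intermediate urea. Removing the tRNA abolishes the difference, so the dip is no evidence of cleavage or unfolding. Its mechanism is unknown, and although it is documented for only one protein system, it probably extends to yours.

Please add a full series without PEG-maleimide, to establish where unlabelled peptidyl-tRNA runs at every concentration. After incubation, treat a portion of each sample with RNase A and load it alongside. These digests should line up at the free-chain position; if they don't, investigate incomplete digestion, proteolysis or gel distortion. Then assign and box the experimental bands lane by lane, and calculate labelled/(labelled + unlabelled) from intensities within the blot's linear range.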